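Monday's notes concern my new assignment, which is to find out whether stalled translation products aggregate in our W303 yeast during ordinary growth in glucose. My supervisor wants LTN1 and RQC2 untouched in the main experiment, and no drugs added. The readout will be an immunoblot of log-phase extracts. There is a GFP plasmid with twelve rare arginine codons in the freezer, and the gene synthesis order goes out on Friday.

The usual move would be to strip the lysines from that GFP so Ltn1 cannot mark it for destruction. I would get Rqc2's alanine-threonine (CAT) tails, but probably no visible aggregates. Lysine-free GFP accumulates poorly, and with this stall it takes proteasome inhibition plus immunoprecipitation to reveal them. I could wrongly conclude that nothing aggregates.

So my priority is a protein that remains plentiful after lysine removal. I'll order HA-tagged Protein A ZZ with all lysines changed to yeast-preferred arginine codons, checking the tag and junctions too. A hammerhead ribozyme and in-frame GFP will follow. Cleavage strands ribosomes on an end with no poly(A) to encode fresh lysines.

I need four plasmids, with and without lysines, each with and without a stop before the ribozyme. If the lysine-free stop control is much fainter than its partner, I should distrust the carrier.

I'll spin at only 1,000 g for five minutes, boil in SDS and transfer the entire gel, looking for a slow smear well above the tailed chains. Nobody has established whether carrier or stall matters more, so I'm keeping both.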